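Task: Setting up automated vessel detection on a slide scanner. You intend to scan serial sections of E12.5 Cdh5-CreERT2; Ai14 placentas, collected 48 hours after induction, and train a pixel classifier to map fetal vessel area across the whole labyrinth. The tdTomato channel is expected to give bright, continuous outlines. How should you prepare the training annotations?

Problem: A classifier trained on red outlines will include maternal blood spaces in its vessel mask. In these placentas, tdTomato marks sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast layer I as well as fetal endothelium. This is real reporter expression, so background subtraction will not cure it.

Fix: Base the annotations on an independent endothelial marker.

1. Co-stain for tdTomato, Endomucin (goat at 1:200 or rat at 1:100) and MCT1 (1:200).
2. Scan pulsed Cre-negative placentas at the same settings to establish background and reporter leak.
3. Restrict analysis to the labyrinth. Invasive trophoblast around maternal vessels in the decidua is also strongly red.
4. Annotate Cre-dependent signal in MCT1-positive, Endomucin-negative cells as trophoblast. An exclusion mask based on MCT4 would miss it, because MCT4-positive layer II is unlabeled.
5. If you need to separate the two thin syncytial layers, stain MCT1 with MCT4 (1:200) and move to a confocal microscope.
6. Train the vessel class on Endomucin-lined profiles, and measure tdTomato within the resulting mask.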